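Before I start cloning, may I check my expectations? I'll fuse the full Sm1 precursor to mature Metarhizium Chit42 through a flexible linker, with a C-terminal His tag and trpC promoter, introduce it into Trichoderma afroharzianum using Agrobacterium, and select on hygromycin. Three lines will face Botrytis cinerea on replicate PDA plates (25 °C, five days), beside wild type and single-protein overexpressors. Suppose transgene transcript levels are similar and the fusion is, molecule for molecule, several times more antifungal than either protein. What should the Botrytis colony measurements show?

The Botrytis colonies should be smallest against the fusion lines, probably intermediate against the single-protein overexpressors, and largest against wild type, especially along the radius facing Trichoderma.

The protein has to get out to act, so could the fusion or tag trap it inside? The full Sm1 precursor puts its signal peptide at the N-terminus, where it belongs. Both partners are normally secreted, the linker gives them room to fold, and a His tag is no retention signal, so I'd expect secretion. With similar expression, greater potency should then mean more inhibition. The radii needn't differ severalfold, since every strain also inhibits through competition and its own enzymes and metabolites.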